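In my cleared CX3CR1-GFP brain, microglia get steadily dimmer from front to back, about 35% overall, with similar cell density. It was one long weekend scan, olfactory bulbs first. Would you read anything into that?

I wouldn't read biology into it yet, because front to back is also early to late in your scan, and GFP can fade just sitting in the medium at room temperature. Microglia do vary regionally, but a smooth decline across anatomical boundaries suggests an artefact.

Reimage a few front and back tiles within minutes of each other, at matched depths with the original settings, and compare them with the weekend's data:

1. If the front has dimmed to match the back, something changed with time. My first guess is GFP fading in the medium, followed by evaporation shifting the refractive index, then laser drift. Recovery with fresh medium and refocusing points to the optics, and a power meter will check the laser. For fading, check the medium's pH and shorten the scan. If your medium is aqueous, add 1% (w/w) EDTP (Quadrol) to the matching solution, mounting gel and imaging bath next time to slow the loss. Protection is partial and may vary by medium, so first compare spare slices with and without it over a weekend, checking pH and refractive index.
2. If the back is still dimmer and also blurrier, suspect thicker or less well cleared tissue, and clear or equilibrate longer.
3. If it's dimmer but sharp, consider bleaching from repeated illumination, and scan the next brain in reverse at lower power.

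Your density measurements are probably fine, provided the dimmest cells remain comfortably above threshold. For intensity comparisons, take a quick overview before and after each long scan and revisit a reference tile every few hours. I'd only pursue a biological gradient if it also appeared in ordinary sagittal sections from another animal.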